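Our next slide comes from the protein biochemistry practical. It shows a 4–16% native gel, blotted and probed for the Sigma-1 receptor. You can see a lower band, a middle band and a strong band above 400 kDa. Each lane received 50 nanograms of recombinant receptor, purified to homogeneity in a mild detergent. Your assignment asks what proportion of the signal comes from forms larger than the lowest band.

Should you count that top band? With a heavy load of RIPA cell lysate, you would doubt it, because other cellular material can give a signal there that persists in knockouts. But these lanes contain only purified receptor, so that source of background is absent, and large assemblies are quite plausible. Go ahead and measure all three bands. Subtract the local baseline, add the top and middle, and divide by the total. Report that as the share of signal in larger forms for this preparation.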